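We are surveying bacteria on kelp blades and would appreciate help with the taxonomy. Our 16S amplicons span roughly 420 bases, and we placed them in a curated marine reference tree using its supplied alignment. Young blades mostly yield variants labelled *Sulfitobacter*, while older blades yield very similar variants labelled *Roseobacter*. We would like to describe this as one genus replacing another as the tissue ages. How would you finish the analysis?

First test that genus boundary, because small errors in the supplied alignment or names could create it. The evidence for this problem comes from a freshwater group, so yours may prove sound. Collect references spanning both labels, plus nearly full-length sequences from cultures of each related genus. Discard the existing gaps and realign everything jointly with your amplicons. Build trees at full reference length and at 420 bases, checking whether each label's references stay together. Describe genus replacement only if both placements remain supported. Failing that, report turnover of variants within the family.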